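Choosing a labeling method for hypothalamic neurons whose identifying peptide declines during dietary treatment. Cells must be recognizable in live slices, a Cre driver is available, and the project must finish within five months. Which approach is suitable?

I'd inject a Cre-dependent fluorescent AAV into adult driver mice about three weeks before starting the diet. Recombination then happens while the peptide gene is still active, and a constitutive promoter keeps the cells visible however far the peptide falls. Injecting after treatment risks missing cells that have also lost Cre.

A good starting point is AAV8 or AAV9 carrying CAG-FLEX-tdTomato or hSyn-DIO-mCherry, at 100 to 200 nl per side and roughly 2 to 5 × 10^12 vg/ml. tdTomato is especially easy to see in live slices and leaves the green channel free for calcium imaging. Inject at about 50 nl per minute and wait five to ten minutes before withdrawing to limit backflow.

Spend the first month piloting two dilutions in a few normally fed mice, plus a Cre-negative control. Check native fluorescence in acute slices and confirm identity by staining, or by RNAscope if the peptide is hard to detect in cell bodies. Allowing another month for surgery and expression leaves room for about eight weeks of diet and a month of recording and analysis. For a longer diet, overlap the pilot with the first cohort.

If you must inject after the diet starts, cells that recently lost the peptide may still contain enough Cre for labeling. How long it lasts is uncertain, so first co-stain Cre and the peptide in treated and control mice at the planned injection time. If Cre counts hold while peptide counts fall, inject promptly, ideally with a fast vector such as HSV, and record a few days later.

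Crossing to a reporter such as Ai14 is better if double-positive mice are already available, or if the population is too scattered to inject. Starting from scratch takes about three months to produce the first adults, however, and also labels cells that expressed the gene only during development, a known problem with Pomc-Cre. If your driver is CreER, give tamoxifen several weeks before the diet, since it affects feeding and weight. I'd avoid reporters driven directly by the peptide promoter, which may fade with treatment.

Randomize to diets once body weight has recovered from surgery, and stagger start dates so each mouse is recorded after the same exposure. Keep labeled cells that later stain negative for the peptide, as they may be your strongest responders.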